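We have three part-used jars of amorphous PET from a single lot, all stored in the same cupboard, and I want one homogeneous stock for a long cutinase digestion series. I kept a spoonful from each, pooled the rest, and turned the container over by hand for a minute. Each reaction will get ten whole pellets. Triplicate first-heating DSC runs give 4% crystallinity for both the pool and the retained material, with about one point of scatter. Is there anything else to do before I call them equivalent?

You can call them equivalent and begin. Matching crystallinity can mislead when homogenizing means milling, because grinding, probably through the heat it generates, can stiffen mobile amorphous PET into a rigid amorphous state that enzymes attack less readily. Your pellets were only tumbled by hand and enter the reactions intact. Nothing in that handling would cause the change, so there is no reason to resolve the two amorphous fractions here.

Record the crystallinity in the normal way, as melting enthalpy minus the magnitude of cold-crystallization enthalpy, all over 140 J/g. Report the mean and standard deviation for the pool and the retained pellets, along with the lot number and how you mixed them.

For the digestions, weigh each set of ten pellets and choose ones of similar size, since exposed area affects the rate. Include replicate reactions and an enzyme-free blank, and calculate conversion from the actual mass in each vessel. Keep the stock sealed and dry, and draw from it for the entire series.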